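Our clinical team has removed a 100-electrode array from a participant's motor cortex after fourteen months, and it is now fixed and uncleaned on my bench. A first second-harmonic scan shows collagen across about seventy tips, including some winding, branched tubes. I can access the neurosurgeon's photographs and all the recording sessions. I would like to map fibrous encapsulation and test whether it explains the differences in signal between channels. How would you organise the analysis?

Reporting seventy scarred tips could greatly exaggerate fibrosis and make your signal comparison misleading. The scan also detects the collagen of ordinary pia, which may have peeled off during surgery and landed on tips that were recording inside cortex. The tubes are probably vessels. Keep them, as they can reveal where the sheet came from, whereas erasing them leaves the rest of the membrane counted as scar.

First, request one photograph of the cortex before insertion and one showing how the array was placed and oriented.

Second, finish imaging the whole device in tiled stacks before anyone cleans it. Reslice from the side to see whether tissue lies at the base, along the shanks, or over the tips.

Third, make the decisive comparison. Outline the vessels looking toward the tips, reverse that outline as in a mirror, and lay it over the earlier photograph with the electrode positions marked. Shared bends and junctions point to the participant's original pia. Support for this technique is still slender, so try offset and rotated placements and make sure they are poorer. If the photographs or vessels prove unusable, report collagen-rich adherent tissue of unknown origin and unknown position in vivo.

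Fourth, ask whether the matched electrodes ever got through the pia. High-amplitude spikes argue that they did and that the membrane shifted during extraction. Inspect the closing months too, because meningeal growth can raise an array over time. Weak recordings cannot separate these possibilities.

Fifth, assess scar independently, as some may be present alongside pia. If the specimen was fixed promptly, stain nuclei. Crowded cells in collagen spreading down from the base, without distinct vessels, are suggestive of new growth.

Finally, classify each covered electrode as pial, probably fibrotic, or unresolved. Relate signal to a fibrosis score that excludes pia, once including the unresolved electrodes and once omitting them.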